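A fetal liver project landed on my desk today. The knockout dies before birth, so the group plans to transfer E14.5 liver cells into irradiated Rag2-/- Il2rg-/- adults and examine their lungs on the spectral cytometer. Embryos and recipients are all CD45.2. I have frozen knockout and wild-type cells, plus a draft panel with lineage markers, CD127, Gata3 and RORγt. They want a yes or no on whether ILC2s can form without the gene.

I must add ST2 and CD25 and judge that gate against recipients that get no cells. Rag2-/- Il2rg-/- lungs can harbor a little pool of immature Lineage- CD127+ cells, some rich in Gata3 but without those two markers. With CD45.2 on both sides, the draft panel could return a yes from host cells alone, however good the cytometer is.

That means three arms: knockout liver, wild-type liver and irradiation only, sharing one dose, harvest day and staining mix. Findings on the residual cells vary among labs and rest on descriptive flow data from unirradiated lungs. I'll have to see for myself whether ours have them after irradiation.

My gating order will be Lineage-, CD127+, Gata3-high with no RORγt, and finally ST2+ CD25+. I'll trust it if the last gate is nearly bare in the irradiation-only arm and well filled in the wild-type arm. I'll record absolute numbers beside frequencies, and check splenic B and T cells to prove each graft took.

Before starting, I'll ask whether CD45.1 recipients are available. They would answer the origin question outright, leaving only maturity to demonstrate.

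I'll say yes if knockout recipients have double-positive cells clearly beyond background. If I find only Gata3-high cells missing ST2 and CD25, I could be looking at the host, an arrested graft, or a gene that controls those markers. I'd sort and genotype them, and withhold a verdict meanwhile.

Should the group want a competition experiment, CD45.1 competitor cells won't separate knockout from host. I'd also need a wild-type CD45.2 plus wild-type CD45.1 arm on the same conditioning and schedule, because either graft might have an edge. For every animal I'd calculate CD45.2 divided by CD45.1 for mature cell numbers and marker intensities, then set the knockout ratios against that arm's.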